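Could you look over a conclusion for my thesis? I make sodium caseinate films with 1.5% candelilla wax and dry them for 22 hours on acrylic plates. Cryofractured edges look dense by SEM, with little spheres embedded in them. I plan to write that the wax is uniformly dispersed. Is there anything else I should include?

Hold that sentence until you have located the wax by color. Fracture SEM chiefly shows texture, so spheres can be obvious while wax-rich layers go unseen. Make another batch, adding Sudan III to the wax before homogenizing. Compare its cross-sections with plain caseinate under a light microscope, and scan both surfaces by SEM. Include the acrylic side, where wax can also gather. Keep "dispersed" only if dye extends throughout and the surfaces concur. If edge bands accompany your spheres, write "partly stratified". This problem is sparsely documented, so let your sections decide.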